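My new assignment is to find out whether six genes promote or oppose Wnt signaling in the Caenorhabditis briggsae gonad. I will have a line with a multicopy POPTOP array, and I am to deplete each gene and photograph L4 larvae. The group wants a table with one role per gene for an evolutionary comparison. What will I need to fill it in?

The natural first move is to call bright knockdowns inhibitors and dim ones activators. But in the C. elegans L4 somatic gonad, warming temperature-sensitive mutants of the activator LIT-1 leaves them two to three times brighter than wild type. Results aren't uniform across labs, and mine is another species, so I take that as a reason to check. A reversed label could look like an evolutionary difference.

My priority is therefore to see what reducing LIT-1 does to this line. In C. elegans, I would raise mutants and wild type together for 48 hours at 15°C and 24 hours at 23°C, with unshifted sets. Here I need a comparable conditional mutant or partial depletion, adjusted timing, and identically handled, stage-matched controls. Brightening specific to LIT-1 loss would disqualify intensity as a classifier. Dimming would make the conventional reading plausible. A flat response would send me to verify inactivation and use another readout.

For each gene, I'll subtract background and divide by matched controls. I'll retest increases with POP-1 or SYS-1 reduced, using a single vector for double RNAi in an RNAi-competent strain. If an increase vanishes, I'll know it needs that protein, though not whether native targets rise too.

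Next I need tagged POP-1 and LIT-1 imaged in the gonad itself, since whole-worm blots could miss a local change. I must remember that brighter POP-1 nuclei could reflect either export or expression.

For indirect fate evidence, I'll count seam cells after treating mothers, using milder RNAi for essential genes. Both excess and insufficient LIT-1 lower counts in C. elegans, so I'll also measure posterior/anterior nuclear POP-1 in seam sisters. The C. elegans norms are 16 cells per side and a ratio near 0.75, with 1 indicating lost asymmetry, but I'll establish my own baselines.

My table will record reporter changes, and I'll enter a candidate role only where localization and fate agree.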